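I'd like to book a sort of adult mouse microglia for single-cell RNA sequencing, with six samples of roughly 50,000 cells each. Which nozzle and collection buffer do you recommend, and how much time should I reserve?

Use a 100 micron nozzle at about 20 psi, in purity mode, with samples and collection at 4 degrees. Collect into BSA-coated 1.5 mL low-bind tubes containing 200 to 300 microlitres of calcium- and magnesium-free PBS with 1% BSA. Leave out EDTA, which can inhibit reverse transcription.

Book three hours for myelin-depleted samples, allowing 15 to 20 minutes each plus setup and rinses, or four for a first attempt. CD11b enrichment can bring that nearer two. Filter just before sorting and include a viability dye.

You may lose up to half the cells when concentrating them, so spin at 300 to 400 g for five to ten minutes in a swinging bucket and recount. Aim to load within 30 minutes of finishing, and alternate experimental groups in the sort order.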